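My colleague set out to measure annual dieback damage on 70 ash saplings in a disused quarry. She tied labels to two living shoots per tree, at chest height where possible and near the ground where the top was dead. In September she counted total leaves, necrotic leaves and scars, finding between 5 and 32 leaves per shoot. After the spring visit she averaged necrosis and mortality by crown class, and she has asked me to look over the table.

Taken as it stands, the table may make the most damaged saplings look healthy. The labels near the ground are probably on collar sprouts, and the very leafy ones can have far less necrosis and winter death than branch shoots, despite growing just above infected litter.

The distortion follows from pooled mortality = (1 − f) × ordinary mortality + f × sprout mortality, where f is the sprout share. If a third of a crown class consists of sprouts that all survive, its figure is a third too low.

I would ask her to confirm each shoot's origin, split the records at more than 20 leaves and redo the table with separate columns and sample sizes. That boundary is provisional, so she should plot both outcomes against leaf number within each part of the quarry. The ordinary shoots should supply the headline result, with the pooled figures alongside.

Should none of her n sprouts have died, their mortality could still be about 3/n at the upper 95% limit, or more where they share trees. She should not call them resistant.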